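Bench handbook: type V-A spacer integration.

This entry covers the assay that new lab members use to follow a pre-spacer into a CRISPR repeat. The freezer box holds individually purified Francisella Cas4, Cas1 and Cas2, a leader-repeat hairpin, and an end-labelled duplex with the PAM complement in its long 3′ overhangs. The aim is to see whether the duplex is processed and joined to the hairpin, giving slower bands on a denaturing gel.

1. Keep the protein stocks apart. Cas1 can inhibit Cas4, so adding everything together leaves no detectable integration.
2. Expose 10 nM duplex to roughly 5 µM Cas4 for 30 minutes at 18 °C, with magnesium and DTT. This allows trimming before Cas1 arrives.
3. Check that shortened DNA remains, because Cas4 can overdigest it.
4. Introduce 1 µM Cas1, 5–10 µM Cas2 and hairpin, allowing 30 minutes at 30 °C for integration.
5. Include an all-at-once lane, since the evidence for this order is only qualitative.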